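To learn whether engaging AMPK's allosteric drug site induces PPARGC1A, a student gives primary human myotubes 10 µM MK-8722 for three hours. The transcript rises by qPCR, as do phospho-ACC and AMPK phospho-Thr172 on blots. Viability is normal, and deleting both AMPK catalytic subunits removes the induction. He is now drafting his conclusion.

Such results can arise from two inputs at once. MK-8722 binds AMPK directly, but at high concentrations it can also hinder mitochondrial ATP production, so that accumulating AMP stimulates the same kinase.

**1. Why don't his controls establish an allosteric effect?**

Deleting AMPK removes the response to both inputs, and cells can remain viable while respiring poorly. The increased Thr172 signal should make him cautious, although protection from phosphatases could also produce it.

**2. Which change matters most?**

He needs a better-chosen dose. Keeping the medium and timing fixed, he should cover 0.1 to 10 µM in roughly threefold steps, with vehicle and the energy stressor phenformin as controls. He should repeat the qPCR at the first concentration where ACC and raptor are strongly phosphorylated and Thr172 remains close to resting. Without a titration, about 1 µM is the sensible choice.

**3. How can he check that this dose acts directly?**

The suggested window comes from brief signalling and respiration measurements, so it needs confirming for transcription. Direct induction should survive in cells expressing AMP-insensitive γ1 R299G, whereas AMP-driven induction should weaken relative to wild-type γ1.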